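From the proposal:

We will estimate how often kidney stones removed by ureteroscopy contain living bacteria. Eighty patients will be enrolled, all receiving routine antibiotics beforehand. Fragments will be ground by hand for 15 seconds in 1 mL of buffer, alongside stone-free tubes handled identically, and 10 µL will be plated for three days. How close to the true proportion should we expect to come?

Reviewer's comment:

Bench contamination is the obvious objection, but your stone-free tubes should expose it. My concern is that you will count only what escapes from a dense material. Assays that depend on crossing a barrier read low when passage is incomplete. A reagent aimed at the inner face of a membrane protein, for instance, seems only partly effective until enough detergent lets it into the cell.

Your barrier is probably the grit left after grinding. Antibiotics may leave few survivors, and you plate just 1% of the suspension, so a small shortfall in release can mean no colonies. Expect an underestimate.

Provisionally, brief grinding misses about a quarter of the stones that bead beating finds positive. Although beating can kill cells, a single short cycle appears to give a net gain. Please substitute metal beads in reinforced tubes, run once for 15 seconds at about 8,000 rpm. Use spare fragments to find the shortest run that makes a slurry on your instrument, and identify even the sparsest growth.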